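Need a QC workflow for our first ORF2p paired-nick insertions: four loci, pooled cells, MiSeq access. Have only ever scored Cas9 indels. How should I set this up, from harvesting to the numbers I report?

I'd use ddPCR for frequency, MiSeq for junction accuracy and a long PCR for insert integrity. Your usual flanking amplicon will undercount insertions because the shorter, unedited allele amplifies better.

Run three independent transfections per locus, with untreated, no-guide and RT-dead controls. Harvest about a million unsorted cells around day seven, and again at day 14 to check stability, especially with plasmid delivery. Extract gently, treat with RNase and freeze spare pellets.

Design three amplicons per locus: left junction, right junction and unedited site. Keep genomic primers outside any template homology, and all primers at least 100 bp from the joins, since deletions can remove tens of bases. Aim for 250 to 350 bp on a 2 × 300 run, leaving room for additions. Use about 300 ng DNA per amplicon, split across reactions, with roughly 25 cycles plus eight for indexing. That is about 90,000 haploid genomes, or just 900 edited copies at 1%. Aim for 50,000 reads each with 15% PhiX, and avoid tight size selection.

CRISPResso2 works with each intended junction as the reference, but widen the quantification window and inspect unaligned reads, where the interesting failures hide. Classify reads as perfect, deleted or carrying additions, aligning additions to the entire RNA template and looking for poly(A), vector sequence and duplicated flank. Score the two ends separately, dividing perfect reads by all quality-passing reads for that junction. The first-strand end tends to be worse, apparently because ORF2p can prime on the poly(A) tail instead of the primer binding site. If tail-derived additions dominate and that site is short, try about 30 nt and recheck both ends.

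For ddPCR, start with 50 to 100 ng per well, put probes inside the payload, and normalize both junctions to a reference of known copy number. Add an internal payload assay, since excess copies suggest off-target insertions or residual plasmid. Without ddPCR, use qPCR with a junction standard. Send a spanning PCR for nanopore sequencing, or genotype about 20 positive clones, to catch truncations and rearrangements.

For each locus, report junction copies per 100 alleles and percent perfect at each end, indels among uninserted alleles, and the full-length fraction, showing every replicate. Call that last figure approximate, as PCR favors truncations. Pilot one locus before committing all four.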